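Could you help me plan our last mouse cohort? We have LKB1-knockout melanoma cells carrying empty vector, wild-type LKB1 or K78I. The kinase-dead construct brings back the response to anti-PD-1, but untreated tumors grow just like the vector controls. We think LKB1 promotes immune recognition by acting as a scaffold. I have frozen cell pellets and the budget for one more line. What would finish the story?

Spend that budget on D194A. K78I reportedly has about 10% residual activity, so your result may simply mean that drug response takes less catalysis than growth control. D194A is inactive and can test your scaffold idea.

1. Match its expression to your other LKB1 constructs, and check its localization and binding to STRAD and MO25.

2. Blot all four lines for phospho-SIK. Include knockout lysate spiked with 20%, 10% and 5% wild-type lysate, since a blank lane means little if those standards are blank too.

3. Give each line anti-PD-1 or control antibody. Score untreated growth and treatment benefit separately as (mutant − vector)/(wild type − vector).

4. Claim kinase independence only if D194A also restores the response. If K78I alone does, report that low activity appears sufficient.

Collect RNA as well. You should expect K78I to look close to wild type and D194A close to the knockout. The low-activity explanation is better supported for transcription than for immunotherapy, which makes the treated D194A group your most valuable one.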